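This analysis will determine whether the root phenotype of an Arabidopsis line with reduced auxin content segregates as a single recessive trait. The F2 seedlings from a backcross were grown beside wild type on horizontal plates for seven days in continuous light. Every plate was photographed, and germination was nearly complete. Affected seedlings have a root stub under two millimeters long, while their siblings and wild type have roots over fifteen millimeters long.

Horizontal, continuously lit plates can conceal a weak auxin shortage, causing mutants to be counted as normal. Such cases call for vertical growth through three dark days and four light days. Here the phenotype is already severe and the classes do not overlap, so the existing photographs are sufficient.

We will count affected and normal seedlings and compare them with a 1:3 expectation. Chi-square is the sum of (observed − expected)²/expected across both classes, with one degree of freedom. A value above 3.84 rejects that ratio at the 5% level.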